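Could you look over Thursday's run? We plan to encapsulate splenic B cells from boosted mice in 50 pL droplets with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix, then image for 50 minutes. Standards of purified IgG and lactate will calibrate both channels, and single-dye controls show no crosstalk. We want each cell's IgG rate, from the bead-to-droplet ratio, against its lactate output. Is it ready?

Spectral overlap is the obvious concern, but your single-dye controls dispose of it. What stops me is that two assays will share a compartment with something alive, while your standards contain nothing alive. A cell exposed to one assay's reagents can damage the other's reporter, and no standard will reveal that.

Here, B cells in lactate mix destroy Alexa Fluor 647 throughout their droplets, probably by oxidation. Expect this in anywhere from a tenth to over half of occupied droplets. Their IgG becomes unmeasurable, and dropping them tilts your plot toward low lactate producers.

So it isn't ready until you have run your most activated cells with and without the mix. Image every ten minutes and track whole-droplet intensity, since the ratio can hide dye loss. Express each droplet's fall from its first reading to its lowest later one as a percentage of the first. Flag anything above the median plus three standard deviations of occupied, kit-free droplets. Report the flagged fraction, record those cells' IgG as unmeasurable, and, if they are numerous, take population IgG figures from the kit-free run.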